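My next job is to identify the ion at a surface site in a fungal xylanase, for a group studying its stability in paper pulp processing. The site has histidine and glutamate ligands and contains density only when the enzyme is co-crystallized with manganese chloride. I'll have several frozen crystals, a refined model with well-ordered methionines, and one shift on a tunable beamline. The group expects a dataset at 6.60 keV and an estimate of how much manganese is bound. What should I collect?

I should take a fluorescence spectrum first, then collect just below and above the edge of each metal it shows. A site that needs manganese salt to fill can give a stronger anomalous signal at the zinc edge, and may hold zinc that nobody added. That is reason enough to check this xylanase. The requested 6.60 keV dataset could show a convincing manganese peak while missing a second occupant.

My order of work will be as follows.

1. I'll excite fluorescence at about 12 keV, above the zinc edge. If manganese is the only metal, I'll confirm it at its edge in the normal way. A zinc line would tell me that zinc is in the sample, without telling me where.
2. If zinc appears, I'll locate the edges with fluorescence scans. On one crystal, I'll collect at about 9.60 and 9.70 keV for zinc and 6.50 and 6.60 keV for manganese, adding a pair for any other metal detected. I mustn't drop 9.60 keV to save time. Manganese scatters on both sides of the zinc edge, so only the jump identifies zinc.
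3. I'll calculate every anomalous difference map with the same phases and resolution cutoff.
4. I'll put the peaks on one scale, since heights in σ change with the noise in each dataset. My first try will use the ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Here f″(S) is about 0.8 electrons near the manganese edge and 0.4 near the zinc edge.
5. I'll estimate each occupancy as q ≈ (A above − A below) / Δf″, with Δf″ about 3.4 electrons for either metal. This unvalidated estimate rests on weak sulfur peaks, so I'll quote it as rough.

If good data show a jump only at the manganese edge, I'll give the group a manganese assignment. If the zinc edge gives one too, I'll report a mixed site with an estimate for each metal.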